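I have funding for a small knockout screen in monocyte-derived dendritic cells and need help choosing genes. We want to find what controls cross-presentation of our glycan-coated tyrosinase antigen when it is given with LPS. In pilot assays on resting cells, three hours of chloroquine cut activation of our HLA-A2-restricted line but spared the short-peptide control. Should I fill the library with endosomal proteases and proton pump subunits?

T cell activation reflects both peptide production and available MHC-I, and chloroquine can diminish HLA-A2 without affecting a high-dose peptide control. Your pilot could therefore point to the wrong genes.

Repeat it with HLA-A2 staining, comparing background-corrected drug and vehicle signals within donors. Any loss leaves the chloroquine result ambiguous. Include epoxomicin, MG132 and a cathepsin S inhibitor, each with and without LPS during antigen loading, because stimulation can introduce proteasome dependence. Choose genes from the LPS condition, trusting only inhibitors that leave HLA-A2 and survival intact.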